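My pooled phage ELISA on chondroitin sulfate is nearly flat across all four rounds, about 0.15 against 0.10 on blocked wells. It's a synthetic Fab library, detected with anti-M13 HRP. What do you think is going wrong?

My best bet is that the chondroitin sulfate isn't staying on the plate. It is very hydrophilic and negatively charged, so it adsorbs poorly to ordinary polystyrene. If you panned on the same coating, you may also have run four rounds against blocker.

These are the causes I'd consider, likeliest first:

- The target is washing off. Use biotinylated chondroitin sulfate at 1 to 5 µg/mL on streptavidin, ideally labeled at the reducing end to preserve the epitopes. A BSA conjugate or a glycosaminoglycan-binding plate also works.
- The selection didn't enrich. Binders to this target tend to be rare and weak, and harsh washing loses them. By round three or four, you'd hope for output titers at least tenfold above a no-target control.
- Phage input or Fab display is too low. Use about 10^11 PEG-purified phage per well, and check by colony PCR that deletion clones haven't taken over.
- Detection is failing. Try fresh conjugate and substrate, and keep azide out of the HRP buffer.

One plate will separate these. Probe your coated wells with the antibody CS-56, which recognizes types A and C, and an anti-mouse IgM secondary. Coat other wells directly with phage to test the anti-M13 HRP, and capture phage with an anti-tag or anti-light chain antibody to test display. If only the CS-56 wells fail, fix the coating and retest your existing pools before repanning. If everything passes, screen 96 round three clones, since a pool can hide rare binders.

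If those are negative too, restart from the naive library with biotinylated target on streptavidin beads. Deplete on bare beads first, alternate with NeutrAvidin between rounds, and give round one only three to five brief washes. For a phagemid library, Hyperphage rescue adds avidity that helps retain weak binders.

When hits appear, compete them with free chondroitin sulfate, heparin and hyaluronan, because this target readily selects clones that simply like negative charge.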